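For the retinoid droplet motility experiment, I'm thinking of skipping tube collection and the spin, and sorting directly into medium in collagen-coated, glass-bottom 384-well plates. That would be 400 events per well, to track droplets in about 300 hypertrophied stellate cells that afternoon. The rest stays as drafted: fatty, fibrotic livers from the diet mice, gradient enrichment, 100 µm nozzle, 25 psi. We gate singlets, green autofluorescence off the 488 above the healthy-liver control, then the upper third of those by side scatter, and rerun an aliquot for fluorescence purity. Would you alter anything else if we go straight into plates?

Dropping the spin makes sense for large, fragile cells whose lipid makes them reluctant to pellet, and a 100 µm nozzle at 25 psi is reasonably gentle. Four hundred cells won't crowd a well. But three quarters of them must arrive with distinct droplets, and nothing in the plan checks that. Taking the upper third by side scatter assumes that more scatter means more good droplets. It might also mean disrupted cytoplasm, or cells too laden to sort intact, and those could still be green on the rerun. Which kind predominates is something only a microscope can tell you.

Limited experimental evidence suggests that the high-scatter band can be mostly opaque, diffusely fluorescent cells without discrete droplets, for reasons that remain unsettled. Medium scatter can yield roughly half intact cells, though preparations vary widely.

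I would go straight into plates, but collect the medium-scatter part of the green-bright cloud. First spread that cloud on a linear side-scatter axis, preferably off the 561 laser, sort both bands into spare wells, and inspect 100 to 200 cells from each under phase contrast and fluorescence. Set the ceiling where opaque cells take over. Then deposit 300 divided by the intact fraction and by your measured recovery. As a rough guide from that evidence, expect 600 to 900 events per well before handling losses.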